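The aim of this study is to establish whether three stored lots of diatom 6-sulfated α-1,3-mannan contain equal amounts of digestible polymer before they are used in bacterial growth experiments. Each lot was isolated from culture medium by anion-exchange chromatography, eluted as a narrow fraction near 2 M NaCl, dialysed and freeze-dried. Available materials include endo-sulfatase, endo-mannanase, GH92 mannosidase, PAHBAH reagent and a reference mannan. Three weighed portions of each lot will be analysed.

The natural first choice is to dissolve the powders and digest them directly, and that is what will be done. These enzymes can fail in medium that has merely been concentrated and desalted, apparently because other exudate polymers remain. These lots have already been chromatographically purified, so another column would only cost material.

Equal masses will be dissolved in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts. Each enzyme will be added at 0.01–0.1 mg/mL, and parallel tubes will receive heat-inactivated enzymes. PAHBAH responds to the main product, mannose-6-sulfate, as a reducing sugar, so no exo-acting sulfatase is required.

After subtraction of the control, absorbance will be converted to mannan mass using a dilution series of identically digested reference material. Content will be reported as measured mass divided by weighed mass, with the mean and standard deviation for each lot. No column recovery correction applies, since the question concerns the powder itself. A low value will be read as a lower content of digestible mannan.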